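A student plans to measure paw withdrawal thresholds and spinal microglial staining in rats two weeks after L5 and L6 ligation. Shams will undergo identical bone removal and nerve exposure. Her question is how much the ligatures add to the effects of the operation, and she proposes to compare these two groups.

**When can shams mislead?**

They can mislead when assumed to be pain-free. Some young male Wistar shams, at least, are mechanically hyperalgesic at two weeks despite unremarkable thresholds. Labs' results conflict, so claiming recovery requires checking above-threshold responses against naive rats.

**Does her question depend on recovery?**

It does not. She asks only what the ligatures add, and both groups share the rest of the surgery.

**What should she do?**

She should randomise the rats, measure blind, and report ligated minus sham, with a confidence interval, for each outcome.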